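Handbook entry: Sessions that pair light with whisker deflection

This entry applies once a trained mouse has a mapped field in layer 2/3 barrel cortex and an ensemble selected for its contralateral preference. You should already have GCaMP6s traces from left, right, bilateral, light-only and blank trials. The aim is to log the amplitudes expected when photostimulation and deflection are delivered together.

1. Classify every target on held-out trials, because even selected ensembles tend to be mostly untuned. Score preference by the area under the ROC curve (AUC) between sides, and responsiveness by 2 × AUC − 1 for stimulus versus blank.

2. Log each class's mean light response, P, and whisker response, S, since pooling would bury the few tuned cells.

3. Log P + S for well-driven, contralateral-preferring cells. Deduct nothing, because they sum about linearly despite the inhibition that touch recruits.

4. Log P + S − 0.1 ΔF/F for untuned and ipsilateral-preferring cells, because they bear the net suppression.

5. Interleave light, whisker, paired and blank trials, then compute D = P + S − C per class and session, where C is the paired response. The default is thinly supported and may shift with power, timing or indicator.

6. Confirm that D nears zero in the most responsive cells and that suppression deepens in sessions with stronger whisker responses among non-targets. These trends indicate that the rule suits your preparation.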